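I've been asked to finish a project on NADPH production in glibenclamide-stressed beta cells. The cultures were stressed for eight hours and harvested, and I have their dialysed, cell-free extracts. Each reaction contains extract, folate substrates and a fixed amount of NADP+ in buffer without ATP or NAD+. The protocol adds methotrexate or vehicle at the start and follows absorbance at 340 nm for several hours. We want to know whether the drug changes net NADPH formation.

The NADP+ here comes from my pipette, and the extracts have no ATP or NAD+ with which to make more. In living beta cells under hours of stress, I would save methotrexate for the final hour, because prolonged exposure may inhibit NAD kinase and prevent the pool expansion that exposes folate dependence. That cannot happen in these tubes, and the cells finished adapting before meeting the drug. I'll add methotrexate at the start as written, subtract matched blanks, and compare NADPH formation with vehicle.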